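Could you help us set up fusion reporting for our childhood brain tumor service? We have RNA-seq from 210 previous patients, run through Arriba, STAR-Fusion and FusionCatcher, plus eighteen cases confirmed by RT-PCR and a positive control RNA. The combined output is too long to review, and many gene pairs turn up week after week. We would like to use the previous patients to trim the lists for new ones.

Fusion callers can differ enormously in how many false calls they make, so in a pooled history one program can make a true driver look like routine noise. Establish agreement before counting recurrence.

1. Harmonize gene names and match pairs in either order, preserving every caller's identity, orientation, breakpoints and reads.
2. Require two of the three callers in the same sample, past or new.
3. Divide the past patients meeting that rule by 210. Remove pairs above 10%, raising the limit if real drivers approach it, as KIAA1549::BRAF may in your service.
4. Tabulate frequencies by caller as well. Discount a vote from a program that alone reports the pair often, and review the others' evidence.
5. Drop likely read-throughs between same-strand genes under 200 kb apart, and require four reads from some caller.
6. Exempt known pathogenic pairs with two votes. Review their single-caller detections separately, as well as internal tandem duplications and intergenic breaks.

The frequency rules have had little direct testing. Run control dilutions and your eighteen cases, excluding each from the history. Repeat without exemptions to learn which step would lose an unlisted driver.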